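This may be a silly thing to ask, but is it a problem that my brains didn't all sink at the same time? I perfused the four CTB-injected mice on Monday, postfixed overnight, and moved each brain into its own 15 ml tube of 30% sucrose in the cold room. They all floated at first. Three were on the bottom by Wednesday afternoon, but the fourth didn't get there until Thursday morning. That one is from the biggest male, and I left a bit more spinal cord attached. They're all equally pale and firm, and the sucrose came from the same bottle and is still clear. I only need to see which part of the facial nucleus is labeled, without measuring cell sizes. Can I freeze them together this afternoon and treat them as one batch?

Yes, freeze them together and treat them as one batch. Sinking a day apart is normal, especially for a larger brain with more cord attached. All four have sunk, so they are cryoprotected, and the extra time on the bottom won't affect where you see CTB in the facial nucleus.

Blot off the surface sucrose so the OCT grips, freeze on powdered dry ice or in dry ice-cooled isopentane, and store them tightly wrapped at -80 °C. Before freezing, make a shallow nick along one side of the dorsal brainstem, well away from the nucleus, so you can tell left from right once the sections are cut.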